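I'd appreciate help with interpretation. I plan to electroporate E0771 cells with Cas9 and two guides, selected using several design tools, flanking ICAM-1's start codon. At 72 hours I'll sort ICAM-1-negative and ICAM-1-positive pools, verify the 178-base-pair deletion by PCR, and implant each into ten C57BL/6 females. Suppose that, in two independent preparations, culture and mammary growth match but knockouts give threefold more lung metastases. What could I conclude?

My first question is whether 72 hours is long enough for surface staining to reflect genotype. Cas9 delivered as protein cuts mostly within a day, and E0771 doubles roughly daily or a little faster. That leaves two or three divisions, giving about four- to eightfold dilution of existing ICAM-1, with turnover removing more. Some knockouts could still stain and enter the positive pool, along with cells edited on only some alleles. But that would shrink the contrast. If a fifth of the controls were knockouts, a true fivefold effect would appear as roughly 2.8-fold.

Next I wonder whether sorting selects a pre-existing ICAM-1-low population with different metastatic behaviour. To explain the result, such cells would have to make up much of the negative pool. With a clearly staining parent line and efficient deletion, they should be a small minority. PCR favours the shorter product, so I'd restain the expanded pools, including after interferon-gamma, to confirm that the negatives cannot re-express the protein.

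Finally, I consider off-target editing, since both preparations share the guides. Both pools saw the same Cas9 and guides, although the negatives probably received more. With well-chosen guides and brief exposure, an unintended edit would probably affect at most a few per cent of cells. At 2%, those cells would need to be about a hundred times more metastatic to triple the total. That is unlikely, and pools of thousands of founders also average out clonal quirks.

I would conclude that losing tumour-cell ICAM-1 increases lung metastasis about threefold in this model, without measurably changing growth in culture or the mammary gland. Any knockouts among the controls would make that estimate conservative. The result would not tell me whether ICAM-1 limits escape from the tumour, survival in the lung or outgrowth, or whether immune cells are responsible. Re-expressing ICAM-1 would strengthen the attribution.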